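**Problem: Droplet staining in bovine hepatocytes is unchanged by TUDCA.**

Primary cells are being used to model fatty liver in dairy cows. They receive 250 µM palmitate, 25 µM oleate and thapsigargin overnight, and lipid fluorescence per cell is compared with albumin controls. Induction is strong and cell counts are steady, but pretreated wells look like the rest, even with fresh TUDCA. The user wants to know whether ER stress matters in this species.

The detail that stands out is 250 µM palmitate. Such a load can generate much of the fluorescence by itself and can conceal chaperone rescue entirely. Albumin controls cannot show how much thapsigargin added.

**Remedy:** Repeat at 0, 50, 100 and 200 µM palmitate, plus your original load, retaining the oleate. Give each level four groups: fatty acids only (F), fatty acids with TUDCA, fatty acids with thapsigargin (S), and fatty acids with both (R). Start with 1 µM thapsigargin and 500 µM TUDCA, adding TUDCA first.

Calculate (S − F)/S to see how much signal comes from the stressor. At the lightest load giving a clear gap between S and F, calculate the rescued fraction, (S − R)/(S − F), and confirm it in separate cell preparations. Look first at 0 and 50 µM, but let your pilot decide, because that range rests on limited human-cell evidence.

**If lipid still does not fall:** Measure CHOP and spliced XBP1 near 4 hours. Unless TUDCA suppresses them, the question of ER stress remains open.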